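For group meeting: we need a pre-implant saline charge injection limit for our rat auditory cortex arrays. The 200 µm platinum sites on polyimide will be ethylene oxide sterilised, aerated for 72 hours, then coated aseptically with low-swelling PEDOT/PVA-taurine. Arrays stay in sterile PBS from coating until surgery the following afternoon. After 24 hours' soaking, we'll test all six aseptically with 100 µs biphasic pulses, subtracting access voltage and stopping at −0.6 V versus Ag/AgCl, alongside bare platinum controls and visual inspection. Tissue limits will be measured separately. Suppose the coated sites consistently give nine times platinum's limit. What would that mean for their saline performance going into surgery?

The answer turns on whether the electrode we measure is in the same state as the one we hand to the surgeon. Ethylene oxide, with its heat and humidity, could alter a conducting hydrogel, but our arrays are sterilised and aerated before the coating exists. Nothing afterwards dries or reprocesses them, so there is no later step to undo the measured advantage.

The coating itself is a water-filled PVA network with PEDOT grown through it, and it changes early on as it hydrates and sheds unreacted material. A reading straight after deposition could flatter it. Ours comes after 24 hours in the storage solution, within hours of surgery, and the sulfonate dopant is attached to the PVA, so it cannot readily wash out. Low swelling also limits stress at the platinum interface, and we are testing and inspecting all six actual implants, so early lifting should show up.

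Could ninefold be an artefact of the pulse measurement? At 100 µs, smooth platinum has little time to use its surface reactions, while PEDOT stores charge through a hydrated volume, making a large ratio physically reasonable. Subtracting access voltage removes the resistive drop, and both materials face the same cutoff against the same reference. A few micrometres of coating overhang on a 200 µm site would add only several percent to its footprint, nowhere near enough to explain the result.

Protein adsorption and restricted ion movement in cortex may well lower both limits and change their ratio. That belongs to our separate tissue measurements, though, and does not weaken a claim about saline.

We would therefore take the result at face value. The coated sites go into surgery able to inject about nine times as much charge as bare platinum in saline, with 100 µs pulses and a −0.6 V cutoff. We can be quite sure of that reading, and would proceed with the protocol as written.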